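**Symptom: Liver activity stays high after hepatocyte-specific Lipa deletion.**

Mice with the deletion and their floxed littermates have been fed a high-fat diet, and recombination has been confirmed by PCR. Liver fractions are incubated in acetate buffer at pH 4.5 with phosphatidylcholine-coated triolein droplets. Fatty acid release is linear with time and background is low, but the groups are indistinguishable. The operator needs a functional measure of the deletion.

**Cause and remedy:** Comparing totals on phosphatidylcholine is customary, but it underactivates lysosomal acid lipase while other acid lipases keep working. This can hide the entire deficit.

Supply negative charge by emulsifying 300 µM triolein with 45 µM phosphatidylcholine/phosphatidylinositol (3:1 molar), optionally including 17 µM bis(monoacylglycero)phosphate. Compare genotypes using the vehicle rate minus the rate with 20 µM Lalistat 2. Choose plain phosphatidylcholine only to examine the other enzymes.

Evidence in this model is sparse, so pilot both emulsions. Some inhibitor-sensitive activity may persist because other cells still make the enzyme.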